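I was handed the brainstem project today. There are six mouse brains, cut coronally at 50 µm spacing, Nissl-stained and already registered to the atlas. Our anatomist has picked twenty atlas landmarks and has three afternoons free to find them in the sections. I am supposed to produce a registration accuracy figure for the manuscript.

Her marks could contribute most of that figure, and marking twice won't reveal a consistently wrong section. I need one afternoon for a stack whose answer I know. I'll reslice the atlas obliquely at our spacing, distort it realistically and keep the true mapping G. She marks it blind, and our unchanged pipeline estimates T. With landmark a, its true stack position s and her click h, her error is |G(h) − a|, the pipeline's is |T(s) − G(s)|, and the combination is |T(h) − a|. I'll report all three beside the real brains' combined errors, flagging the simulated pipeline error as optimistic.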